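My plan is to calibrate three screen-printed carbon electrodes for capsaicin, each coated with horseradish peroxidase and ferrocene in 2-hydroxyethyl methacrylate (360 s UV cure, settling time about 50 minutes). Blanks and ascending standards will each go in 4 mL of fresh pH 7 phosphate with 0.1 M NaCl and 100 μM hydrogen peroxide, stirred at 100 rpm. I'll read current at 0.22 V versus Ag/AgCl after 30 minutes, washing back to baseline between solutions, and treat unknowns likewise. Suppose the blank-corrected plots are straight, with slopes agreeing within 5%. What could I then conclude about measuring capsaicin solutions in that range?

Your 30-minute reading comes before the roughly 50-minute settling time, so capsaicin will still be equilibrating with the membrane. That needn't bend the calibration. With diffusion and approximately first-order enzyme kinetics, each concentration reaches the same fraction of its final response at a fixed time. The slope will be somewhat below its steady-state value, but the same factor applies to your unknowns. A strongly concentration-dependent response time would show up as curvature, and a timing error of half a minute should cost roughly 2% or less.

A slow membrane could also carry capsaicin forward through ascending standards. Washing back to baseline and using fresh buffer and peroxide each time should leave too little carryover to matter.

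You could conclude that the three electrodes give a linear, reproducible fixed-time calibration, suitable for measuring capsaicin solutions within the tested range. Use each electrode's own line and keep the 30-minute reading, stirring, temperature and solution composition the same. You don't need to wait 50 minutes, although you should report the slope as the 30-minute sensitivity.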